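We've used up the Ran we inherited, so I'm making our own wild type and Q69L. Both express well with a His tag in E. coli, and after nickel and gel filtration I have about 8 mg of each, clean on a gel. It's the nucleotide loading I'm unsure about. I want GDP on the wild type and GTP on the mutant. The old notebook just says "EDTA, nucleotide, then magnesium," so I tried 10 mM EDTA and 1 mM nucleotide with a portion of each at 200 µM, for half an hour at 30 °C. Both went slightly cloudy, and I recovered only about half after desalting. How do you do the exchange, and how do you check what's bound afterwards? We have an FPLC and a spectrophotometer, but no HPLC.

The cloudiness was probably nucleotide-free Ran precipitating. It's unstable without magnesium, and you had it warm and concentrated with only a fivefold nucleotide excess. Test this on a small portion:

- Dilute to 40 µM in 50 mM HEPES pH 7.4, 100 mM NaCl, 2 mM DTT and 5% glycerol.
- Add 2 to 4 mM nucleotide first, from a neutralized stock, since acidic stocks also precipitate protein.
- Add EDTA to 5 mM above any magnesium, and leave for 30 minutes at room temperature.
- Add magnesium chloride to 20 mM, chill for 15 minutes, spin, and desalt into buffer with 2 mM magnesium.

If it still clouds, exchange on ice for a couple of hours. Wild type normally purifies mostly GDP-bound and Q69L often carries substantial GTP, so check first, as you may be able to skip the exchange.

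Your FPLC can do that check. Heat about 10 nmol of freshly desalted protein at 95 °C for 2 minutes, spin, and dilute the supernatant tenfold in 20 mM Tris pH 8. Run it on a Mono Q or similar with a 0 to 500 mM NaCl gradient, ideally reading at 254 nm. GDP elutes before GTP. Heat your standards identically, because a little GTP hydrolyzes during extraction.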